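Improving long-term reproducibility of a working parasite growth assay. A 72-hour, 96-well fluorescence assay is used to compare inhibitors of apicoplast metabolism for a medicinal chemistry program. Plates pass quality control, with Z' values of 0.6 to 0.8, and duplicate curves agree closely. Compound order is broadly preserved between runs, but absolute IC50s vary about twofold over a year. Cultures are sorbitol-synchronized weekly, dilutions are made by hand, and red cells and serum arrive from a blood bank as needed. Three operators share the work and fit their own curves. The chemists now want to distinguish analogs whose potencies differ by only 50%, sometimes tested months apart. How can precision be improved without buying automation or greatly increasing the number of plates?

Put a reference compound from the same series on every plate and report potency relative to it. Preserved rankings suggest shared drift, which ratios largely cancel. For close decisions, retest both analogs together in about four to six independent runs, replacing duplicate curves to save plates.

Next, reserve one pooled serum or Albumax lot. Both can supply salvageable lipid, probably geranylgeraniol, that blunts fosmidomycin, so if your compounds block isoprenoid synthesis, compare reference IC50s before changing lots, even when growth is normal. Use red cells within two weeks, and fix ring age, parasitemia and hematocrit. Thaw fresh parasites every two months. Use single-use compound aliquots, twofold dilutions and one shared fitting script.

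Check progress by testing about twenty compounds twice and calculating the minimum significant ratio, which must fall below 1.5 before single results can resolve 50% differences. Any compounds causing delayed death need a 96 to 120 hour readout, because 72 hours captures only part of their effect.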